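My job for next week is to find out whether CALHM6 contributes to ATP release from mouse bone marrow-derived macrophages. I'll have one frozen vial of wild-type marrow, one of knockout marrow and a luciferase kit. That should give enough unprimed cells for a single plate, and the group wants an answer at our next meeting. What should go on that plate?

I won't spend it on brief calcium removal, which triggers CALHM1 but misses mouse CALHM6's contribution. I need three hours of accumulation in calcium-containing medium with poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and the ATP-breakdown inhibitor ARL 67156 at 1 mM.

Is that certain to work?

No single plate is guaranteed, but the combination works in these cells, though it isn't a known optimum. I'll include inhibitor-only wells for both genotypes, check LDH for unequal lysis, and report how far the wild-type increase exceeds the knockout's.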